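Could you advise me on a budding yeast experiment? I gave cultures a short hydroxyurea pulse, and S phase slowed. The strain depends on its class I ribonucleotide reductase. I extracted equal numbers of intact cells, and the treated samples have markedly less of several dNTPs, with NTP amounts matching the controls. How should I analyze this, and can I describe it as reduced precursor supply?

The usual approach reads lower dNTPs as restricted supply, which can mislead when death drains pools or rising NTPs depress ratios. Drugs that slow replication while sparing the reductase can even make dNTPs accumulate. Your yeast, however, depends on a class I enzyme, which hydroxyurea inhibits, and your intact cells have steady NTPs. Go ahead as usual. Divide each treated amount per cell by its control value, and report the decreases as consistent with restricted supply. Pool responses differ among labs, so confirm the pattern for all four dNTPs in independent cultures.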